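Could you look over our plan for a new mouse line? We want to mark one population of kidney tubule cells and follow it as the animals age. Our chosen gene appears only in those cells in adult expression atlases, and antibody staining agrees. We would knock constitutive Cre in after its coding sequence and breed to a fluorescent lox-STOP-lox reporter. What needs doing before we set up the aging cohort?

Calling this driver kidney-specific from adult data could leave you aging mice that are fluorescent everywhere. Excision is permanent and passes to daughter cells, so brief Cre activity in an embryo can mark the whole animal. Several mouse drivers built on seemingly restricted genes recombine broadly.

Before ordering the construct, look up your gene in public RNA-seq at each stage from oocyte through implantation and early post-implantation. Keep going past the blastocyst, because silence up to that point does not clear a locus. If transcripts appear, plan for broad recombination. The first thing to try then is CreERT2 induced in adults, with uninduced controls, since sensitive reporters can recombine without tamoxifen.

However the profile looks, cross heterozygous drivers to the reporter and examine the first litter beside Cre-negative littermates. Take kidney, liver, brain, heart, skin and blood, and identify the labeled cells with a tubule marker. This takes one generation and reveals broad labeling that RNA-seq cannot predict. Enroll the aging cohort once you have seen the label confined to your tubule cells.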